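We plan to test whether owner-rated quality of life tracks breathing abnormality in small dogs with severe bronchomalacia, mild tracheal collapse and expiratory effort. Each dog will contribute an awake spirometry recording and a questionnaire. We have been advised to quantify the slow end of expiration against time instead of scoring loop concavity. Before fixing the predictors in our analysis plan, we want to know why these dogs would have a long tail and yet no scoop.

The reason the loop hides the tail is straightforward. These dogs exhale most of the breath quickly, then spend around three quarters of expiration at low flow. A loop gives each phase width according to the air it moves, so the tail is squeezed into one end, without scooping or flattening.

Why they breathe this way is unsettled. Abdominal effort may drive the early emptying, with flow limitation producing the tail. Alternatively, active expiration from any respiratory disease might give rapid emptying and then a near-pause. Time-based indices capture the pattern under either explanation. They clearly separate affected from healthy dogs, whereas concavity does not, so a null association with concavity would say little about breathing and quality of life.

The analysis will proceed as follows.

1. Bronchoscopy will establish the diagnosis, because the tail is not known to be specific to bronchomalacia.
2. Dogs will settle for several minutes in a quiet room, wearing a snug mask with the head neutral. A calibrated, size-matched pneumotachograph will sample at 200 Hz.
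3. We will retain 5–10 repeatable, artifact-free breaths and inspect flow-time and volume-time plots with each loop. A doubtful tail will prompt reseating of the mask, re-zeroing and a new recording.
4. The low-flow fraction will be the interval from flow falling below 25% of its expiratory peak to end expiration, divided by total expiratory time.
5. Flow will be integrated so that volume declines from tidal volume to zero. The area index will be 100 times the area under that volume-time curve, divided by the product of tidal volume and expiratory time.
6. Each index will be averaged within each dog, with higher fractions and lower areas representing a more pronounced pattern.

We will relate quality-of-life scores to the low-flow fraction and the area index in separate models, keeping both continuous, and drop concavity as a predictor.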